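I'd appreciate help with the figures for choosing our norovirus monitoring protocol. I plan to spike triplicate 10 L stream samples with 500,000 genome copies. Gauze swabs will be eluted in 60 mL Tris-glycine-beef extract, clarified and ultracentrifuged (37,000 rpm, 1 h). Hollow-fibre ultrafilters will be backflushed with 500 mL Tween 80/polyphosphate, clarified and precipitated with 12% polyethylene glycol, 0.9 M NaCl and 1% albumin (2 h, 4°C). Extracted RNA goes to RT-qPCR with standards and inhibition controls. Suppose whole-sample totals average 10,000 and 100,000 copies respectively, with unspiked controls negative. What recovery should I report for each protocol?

I first want to check that these methods suit the material. Beef extract elution, ultracentrifugation and polyethylene glycol precipitation were developed largely for small, non-enveloped enteric viruses. They rely on a sturdy capsid that tolerates alkaline buffer, detergent and salt, and on a particle large enough to retain and pellet. Norovirus has those properties. Tween has no envelope to strip, and an hour at 37,000 rpm is reasonable for pelleting it in a typical rotor.

Could the spike lack those properties? Naked RNA would degrade and concentrate quite differently, making the figures unrepresentative. But genome copies are the usual unit for a virus suspension, so I see no reason to assume anything other than particles.

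I also wonder about beef extract and stream humics inhibiting RT-qPCR. To erase the gap, they would have to suppress the gauze signal about tenfold more than the ultrafilter signal, which your inhibition controls would readily reveal. Virus that misses the gauze or is discarded during clarification is a real protocol loss and belongs in the result. The totals already refer to whole samples, so the 60 mL and 500 mL volumes need no further correction, and the negative controls leave nothing to subtract.

I would report 2% for the gauze protocol (10,000/500,000) and 20% for ultrafiltration (100,000/500,000), each with its triplicate spread. I'd describe these as whole-process genome-copy recoveries, including extraction losses. On recovery, ultrafiltration is the better choice by about tenfold in this water.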